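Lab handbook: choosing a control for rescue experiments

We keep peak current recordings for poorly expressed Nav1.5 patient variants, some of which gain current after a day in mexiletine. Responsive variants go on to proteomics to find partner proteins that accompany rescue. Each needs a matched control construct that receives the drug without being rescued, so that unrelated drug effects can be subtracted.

1. Add Y1767A to the variant first, because mexiletine's slow enhancement appears to require this tyrosine. The familiar F1760A weakens acute block but can leave enhancement intact, so you could subtract away the signal you want.
2. Give parent and control 24 hours of drug or vehicle, then wash, because lingering block hides gains.
3. Compare their drug/vehicle current density ratios. Proceed only if the parent's is clearly higher and the control's is near one.
4. Check baseline expression and gating, because evidence is limited and combined mutations may disrupt folding.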